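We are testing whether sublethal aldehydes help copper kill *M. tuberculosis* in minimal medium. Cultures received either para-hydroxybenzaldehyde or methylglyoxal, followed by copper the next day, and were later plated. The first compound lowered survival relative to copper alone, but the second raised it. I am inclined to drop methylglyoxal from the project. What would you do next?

Such counts arise because an aldehyde's timing can reverse its effect. Methylglyoxal protects when given first but sensitizes when given with copper. Para-hydroxybenzaldehyde sensitizes when given 24 hours ahead and apparently protects when given simultaneously.

Keep methylglyoxal, and repeat with both schedules side by side, each with time-matched controls. Calculate log10(combination / aldehyde only) − log10(copper only / untreated) separately for each. Expect a negative value, meaning sensitization, for simultaneous methylglyoxal. The size of the protection is not established, so confirm each sign independently and report it with its schedule.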